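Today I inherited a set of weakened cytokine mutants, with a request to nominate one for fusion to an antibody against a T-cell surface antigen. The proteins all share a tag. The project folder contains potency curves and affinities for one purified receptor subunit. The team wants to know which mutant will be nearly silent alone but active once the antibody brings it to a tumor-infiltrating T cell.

What would the antibody actually supply? It holds the cytokine on a cell, so I need a mutant whose defect is getting hold of the cell. Nothing in the folder tells me that. A mutant could fail on the purified subunit and still cling to cells through the other one. It would then gain little from targeting, and off-target cells might soak it up.

My first job is therefore flow cytometry on cells with both receptor chains. I will leave off the targeting antibody, whose binding would mask the differences, and detect the common tag. I'll run wild type and every mutant from 10 pM to 1 µM, shifting the range if wild type fails to plateau. After subtracting receptor-negative background, I'll repeat on activated T cells.

That settles the shortlist. I want severely impaired cell binding with some signaling left at high doses. Weak signalers that stain normally go to the bottom, whatever their subunit affinity.

I can't promise rescue yet. The reasoning comes from very few IL-12 designs, and the capture explanation is an inference. Each finalist needs a targeted fusion and a matched irrelevant-antibody fusion, tested on reporters with and without antigen. My dilutions must reach from wild-type potency through untargeted mutant potency. I'll divide the control EC50 by the targeted EC50. I would expect about one for a normal cell binder, but I can't forecast the others from their fold attenuation.

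Any advantage should disappear on antigen-negative reporters and fade as I add more free blocking antibody. To see whether the cytokine acts on the very cell it is anchored to, I'll mix dyed antigen-positive and undyed knockout activated T cells one to one, stimulate for 30 minutes, and stain the relevant phospho-STAT, which is STAT4 for IL-12. Only dyed cells should respond more to the targeted fusion than to the control.

Lastly, reporters may overexpress both antigen and receptor. I'll count each with saturating antibodies and calibration beads, then compare their ratio with that on tumor-infiltrating T cells.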